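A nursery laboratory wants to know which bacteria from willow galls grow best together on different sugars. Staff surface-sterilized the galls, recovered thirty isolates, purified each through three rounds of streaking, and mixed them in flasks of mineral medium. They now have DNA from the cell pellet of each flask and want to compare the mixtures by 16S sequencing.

Most people would reach for general 16S primers, and tracing where the reads come from shows that this is right.

Let B be the amplifiable bacterial gene copies and H the chloroplast and mitochondrial copies. With similar amplification efficiencies, the bacterial share of reads is f = B/(B + H). In DNA extracted directly from a gall, H can dwarf B. That calls for a pilot with chloroplast-discriminating V5–V7 primers and size selection, followed by host-matched C3-spacer blocking oligos if plant reads persist.

These pellets, however, grew from purified isolates. No willow tissue entered the flasks, so H is zero, f is about 1, and there is nothing to block.

Amplify every extract and a blank with one standard primer pair, then clean, index and sequence. Find the depth D at which rarefaction curves flatten. The required depth, D/f, is simply D filtered reads per flask. Compare sugars at equal depth using weighted UniFrac and PERMANOVA. Primer performance varies between labs, so check that yours detect the isolates you added.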